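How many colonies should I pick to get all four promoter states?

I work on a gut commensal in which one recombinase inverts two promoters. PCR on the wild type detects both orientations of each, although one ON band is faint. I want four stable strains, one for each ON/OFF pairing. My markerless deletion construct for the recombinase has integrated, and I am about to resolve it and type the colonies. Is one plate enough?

Possibly not. Deletion freezes whatever orientations a cell already had, so most deletants carry the culture's dominant pairing, especially when they share one integrant. Your faint band hints at such a skew. Keep one confirmed deletant and let it switch again temporarily.

1. Introduce the recombinase gene, with a working promoter, on a replicating plasmid. Avoid integrating vectors, since you must lose the gene later.
2. Grow under selection until PCR shows both orientations of each promoter well represented. Otherwise, passage longer or adjust expression.
3. Passage several cultures without antibiotic, plate, and patch to find sensitive colonies.
4. Type these and keep several independent isolates per pairing.
5. Confirm that the plasmid and recombinase gene are gone and that orientations hold after passage.

Plasmid-borne recombinase can remove the native bias, although the evidence comes from one enzyme in one species. Estimate your rarest pairing's frequency, p, from a first batch, then screen ln(0.05)/ln(1 − p) clones for a 95% chance of finding it. At 10%, that is about 30. Build any pairing that never appears by allelic exchange.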